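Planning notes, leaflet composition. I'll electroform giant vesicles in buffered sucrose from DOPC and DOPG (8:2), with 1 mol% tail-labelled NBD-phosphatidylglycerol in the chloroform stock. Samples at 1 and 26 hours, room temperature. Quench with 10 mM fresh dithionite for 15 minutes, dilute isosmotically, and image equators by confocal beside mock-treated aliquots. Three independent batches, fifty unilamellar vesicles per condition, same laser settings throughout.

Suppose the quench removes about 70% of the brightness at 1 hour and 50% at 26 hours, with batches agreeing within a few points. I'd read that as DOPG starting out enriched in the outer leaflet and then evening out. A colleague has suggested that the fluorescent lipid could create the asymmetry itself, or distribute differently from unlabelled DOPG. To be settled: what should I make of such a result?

Let's put numbers on the colleague's suggestion. A 70:30 split makes the probe 1.4 mol% of the outer leaflet and 0.6% of the inner. If DOPG follows, we have roughly 28% against 12%. The probe supplies only about a twentieth of the charge, so it is an unlikely driver of that imbalance. Could it sort independently? The tail label may alter packing and flipping speed, but the headgroup and charge, on which an electrical bias would act, match DOPG. We should trust the direction more than the exact ratio or rate.

Next we check the quench. Dithionite at 10 mM exceeds the roughly micromolar dye by thousands of times, so it won't run out. Exposed NBD reacts within minutes, whereas charged lipids generally cross over hours or longer. Leakage would have to destroy 40% of the inner dye to mimic 70%, yet the same treatment gives the symmetric 50% a day later. We would need a leak peculiar to young vesicles and reproducible across batches, which is unlikely. A plateau on extending the one-hour sample's quench would check this.

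We can therefore keep your reading. The PG probe starts about 70% outward and becomes symmetric by 26 hours, most likely reflecting initial outer enrichment of DOPG that then relaxes.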